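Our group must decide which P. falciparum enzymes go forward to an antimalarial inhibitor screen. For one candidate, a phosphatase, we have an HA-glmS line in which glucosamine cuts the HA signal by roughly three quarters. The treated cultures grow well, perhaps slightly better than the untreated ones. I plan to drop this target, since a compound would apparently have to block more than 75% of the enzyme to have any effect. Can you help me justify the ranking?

Hold the ranking until you know how much phosphatase those parasites had compared with unedited ones. The cassette itself can alter expression. From a fourfold elevated start, your knockdown would leave a completely normal supply. Better growth on glucosamine could even reflect relief from overexpression. How often this happens is unknown, so test your locus.

Thaw the parent and run it beside independent tagged clones, with and without glucosamine, in three or more biological replicates. Quantify the enzyme in stage-matched samples by native antibody or targeted mass spectrometry, since anti-HA cannot see the parental protein.

After normalising, divide untreated tagged by untreated parent to get B, and treated tagged by untreated tagged to get r. Base your decision on W = B × r, the share of wild-type enzyme left, and its uncertainty. Track growth in every arm for at least three cycles, checking that the parent is unaffected by glucosamine.

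If W is around one, mark the target as untested and use stronger depletion or conditional deletion. If W is low and growth matches the parent, that reduction is tolerated in culture, although the enzyme may still be essential.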